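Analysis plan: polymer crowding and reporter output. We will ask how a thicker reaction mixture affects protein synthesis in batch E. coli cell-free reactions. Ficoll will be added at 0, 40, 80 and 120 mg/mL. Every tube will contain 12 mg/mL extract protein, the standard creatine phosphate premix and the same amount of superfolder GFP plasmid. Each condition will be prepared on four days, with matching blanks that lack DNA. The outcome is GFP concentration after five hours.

We will subtract the matching blanks, convert signal to concentration and model yield against Ficoll level, with day as a block. Had we crowded the tubes with extract itself, a decline could reflect a rising requirement for nucleoside triphosphates (NTPs), and we would test doubled and tripled levels before interpreting it. Here extract protein stays at 12 mg/mL, within the normal range, so that concern does not apply. NTPs will remain at the standard level, since more can inhibit dilute extract. Differences will be reported as effects of Ficoll under this recipe, with confidence intervals.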